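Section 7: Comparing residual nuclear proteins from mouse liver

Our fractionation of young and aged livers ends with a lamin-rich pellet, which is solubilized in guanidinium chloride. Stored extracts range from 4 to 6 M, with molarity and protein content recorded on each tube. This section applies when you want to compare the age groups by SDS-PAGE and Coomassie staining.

Load these extracts without desalting, and pause the run to clear the wells.

1. Dilute all extracts to 3 M guanidinium, because unequal salt distorts adjacent lanes.
2. Boil four parts extract with one part 5× Laemmli buffer to denature, then load.
3. Apply 80 V until precipitate appears and dye enters the stacking gel, giving protein time to migrate. Guanidinium precipitates the detergent, which does not mean your protein is gone.
4. Disconnect, flush the wells, and renew the running buffer, since simply continuing leaves solids and excess salt behind.
5. Finish and stain. Testing has been sparse, so check for losses using standards with and without guanidinium.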